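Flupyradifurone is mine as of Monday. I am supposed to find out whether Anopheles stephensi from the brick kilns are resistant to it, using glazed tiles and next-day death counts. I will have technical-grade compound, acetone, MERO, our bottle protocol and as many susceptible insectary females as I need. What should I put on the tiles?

The natural first move is to divide the bottle dose by the bottle's inner area and coat to match. But flupyradifurone with MERO is less potent against this species on tiles, so I could end up calling ordinary susceptible survivors resistant.

I need a tile curve from the insectary females first. I'll start MERO at 2000 ppm. That is above WHO sublethal levels, so MERO-only tiles join my bare and acetone-only controls.

Each 15 × 15 cm tile gets 1125 µl and an hour to dry, making mg/m² equal to 50 times mg/ml. I'll cover 0.05 to 500 mg/m². Full kill will probably take more, so I'll prepare higher doses too.

Each dose needs three lots of 10 females, 2–3 days old and not blood-fed. They get 30 minutes of contact, 10% dextrose after 4 hours and a count at 24 hours. Control deaths of 5–20% mean Abbott's correction, and anything higher means a rerun.

I'll book the colony work first, then try the kiln mosquitoes at a provisional dose of twice the fitted LC99.9.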